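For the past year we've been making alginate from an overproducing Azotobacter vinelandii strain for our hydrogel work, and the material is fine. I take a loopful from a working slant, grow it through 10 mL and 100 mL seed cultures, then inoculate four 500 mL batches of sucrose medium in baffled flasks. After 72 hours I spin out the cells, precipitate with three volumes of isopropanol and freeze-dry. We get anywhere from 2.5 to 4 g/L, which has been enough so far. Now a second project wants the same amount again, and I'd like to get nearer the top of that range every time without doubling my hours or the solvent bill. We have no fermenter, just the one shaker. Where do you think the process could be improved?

I'd start with the working slant. Alginate overproduction is costly, so less mucoid variants can accumulate during storage and subculture, and that could explain your variable yield. Streak it out and look for small, dry colonies. Then freeze a bank of single-use glycerol vials from a strongly mucoid colony, ideally from your earliest stock. Start each run from a vial, and try going straight into the 100 mL seed to save a step.

If the colonies are uniform, look next at aeration and harvest time. Keep flask type, closures, seed age and shaking constant, with 500 mL in a 2 L flask at about 200 rpm and 29°C as a starting point. Sample one run at 48, 72 and 96 hours for yield and viscosity, since alginate lyase can shorten the chains late in culture.

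Even a steady 4 g/L is only about a quarter above your midrange, so doubling output will take six or seven flasks. If they fit, one larger run adds little hands-on time.

For solvent, compare two volumes of cold isopropanol with three on a split batch, weighing the dried product. Bigger savings come from concentrating the supernatant two- or threefold first, by ultrafiltration if you can borrow a unit and the viscosity allows. Check that the material still gels the same before adopting any change, because molecular weight and acetylation can shift with growth conditions.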